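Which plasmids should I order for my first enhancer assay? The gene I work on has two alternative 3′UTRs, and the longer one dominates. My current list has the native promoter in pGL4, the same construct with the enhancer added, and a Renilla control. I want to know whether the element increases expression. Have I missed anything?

Order a second firefly pair in which about 100 bp around your gene's proximal polyadenylation site, including its processing elements, fully replaces the SV40 site. An enhancer can yield more mature mRNA by improving cleavage at a weak site, which the nearly saturated SV40 site conceals.

Transfect equimolar amounts and calculate normalized enhancer fold changes. The SV40 fold estimates transcription, the proximal fold gives net output, and proximal divided by SV40 estimates processing. How often this matters is uncertain, so also disrupt the endogenous enhancer and quantify both isoforms and total mRNA.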